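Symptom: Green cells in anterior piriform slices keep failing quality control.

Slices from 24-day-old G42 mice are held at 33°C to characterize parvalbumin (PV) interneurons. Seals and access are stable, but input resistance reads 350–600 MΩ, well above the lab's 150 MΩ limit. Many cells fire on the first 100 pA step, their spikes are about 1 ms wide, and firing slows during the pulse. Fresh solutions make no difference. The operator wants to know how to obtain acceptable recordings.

Likely cause: The recordings may be fine, and the limits belong to another cell type. G42 marks fast-spiking PV cells in neocortex, but its sparse piriform population is high-resistance and adapting. Expect around 450 MΩ, 1 ms half-widths and maximum rates near 70 Hz, with wide scatter. Neocortical expectations are off about sevenfold for resistance and threefold for rate, so modestly relaxing them will not help.

Remedy:

1. Stop rejecting cells for lacking fast-spiking properties. Restore those excluded on that basis alone, and judge quality by seal, access and stability.
2. Map the label against PV-Cre reporter tissue or PV staining. Expect G42 cells to be several times scarcer, mainly in deep layer 3 and the endopiriform area.
3. Rescale the stimulus using current = desired voltage change / input resistance. Use 5–10 pA increments for passive properties and about 10 pA near rheobase. Sampling at 20 kHz resolves these spikes, but go faster for fast-spiking controls.
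4. Patch green neocortical cells in the same slices. If they show normal narrow spikes and rapid firing, poor tissue or technique is an unlikely explanation.
5. Record piriform PV-Cre cells under matching conditions. These should be near 75 MΩ, with 0.4 ms spikes and rates approaching 200 Hz.
6. Tabulate resistance, time constant, rheobase, half-width, maximum rate, last/first interspike interval ratio, interval variability and sag. Standardize each across all cells as z = (value − mean) / standard deviation, and cluster by Ward's method. A separate G42 cluster should be reported as its own population.
7. Stain for PV, and use PV-Cre for the general characterization of piriform PV cells.

The expected values rest on limited evidence from juveniles, so check them with your own controls, especially in adults. Whether piriform G42 cells express PV is unsettled.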